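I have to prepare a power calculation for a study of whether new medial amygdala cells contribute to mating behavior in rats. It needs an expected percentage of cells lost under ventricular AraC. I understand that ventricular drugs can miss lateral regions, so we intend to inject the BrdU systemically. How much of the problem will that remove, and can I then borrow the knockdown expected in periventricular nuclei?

Injecting BrdU addresses the labeling and does nothing for AraC delivery. It gives workable medial amygdala counts, whereas ventricular BrdU labels few or no lateral cells. I cannot put a percentage on the gain, because the advantage has not been shown side by side, and dose or age could contribute to the contrast.

I cannot borrow the periventricular knockdown either. Ventricular AraC leaves medial amygdala counts about unchanged, although a modest effect remains possible. My working assumption must be that it misses.

To get a usable number, I will run a few AraC and vehicle rats at our intended age, dose and duration. All will receive daily intraperitoneal BrdU, at the lowest dose within 50–200 mg/kg that gives reliable counts without impairing growth. I will calculate 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and a periventricular positive control. Should only the control fall, local infusion is worth trying, but its knockdown must be measured too.

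I will leave the sample size open until I have a demonstrated amygdala reduction to base it on.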